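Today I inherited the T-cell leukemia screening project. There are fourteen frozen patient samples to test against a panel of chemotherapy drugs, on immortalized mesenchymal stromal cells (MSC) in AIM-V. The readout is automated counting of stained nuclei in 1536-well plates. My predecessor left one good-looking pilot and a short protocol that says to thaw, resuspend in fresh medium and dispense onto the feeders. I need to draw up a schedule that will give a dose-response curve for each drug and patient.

One good pilot does not reassure me. Leukemia cells in fresh serum-free medium sometimes peel the stroma into uncountable clumps, and even aliquots from the same patient differ. I will suspend every sample in MSC-conditioned AIM-V, so my schedule has to start six days before the thaw.

On day −6, I seed extra MSC dishes. On day −3, at about 70% confluence, I rinse with PBS and switch them to AIM-V. On day −1, I plate 900 washed MSC per well in 4 µL of fresh AIM-V. On day 0, I centrifuge the dish medium and use it immediately, undiluted, to add 5,000 leukemia cells in 2 µL. The original medium stays, leaving one third conditioned. Drugs go in on day 1, and I image on day 4.

This lowers the risk without removing it, so I will check cocultures for holes on both days and repeat badly detached screens. The supporting evidence is thin. I will run several samples in both media to confirm that drug responses match when both layers hold.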